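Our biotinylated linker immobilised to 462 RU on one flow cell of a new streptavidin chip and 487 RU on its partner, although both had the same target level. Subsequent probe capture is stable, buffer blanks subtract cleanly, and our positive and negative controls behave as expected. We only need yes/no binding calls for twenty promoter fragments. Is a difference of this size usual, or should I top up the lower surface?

Yes, that is usual, and I would leave the chip as it is. The 25 RU gap is about 5%, which is ordinary scatter for an immobilisation run to a target level. The linker goes on in short pulses, so each flow cell ends up slightly above or below the figure you asked for.

It won't affect your yes/no calls. The reference only needs to resemble the test surface closely enough to cancel bulk shifts and background binding, and your clean blanks and well-behaved controls show that it does. A top-up could easily overshoot, and because biotin capture is effectively permanent, you couldn't take the excess off again.

Go ahead with the twenty fragments, using the same flow cell as the reference throughout and the protein concentration that worked for your controls. The amount of each fragment captured matters more than the linker level, so record it in every cycle and express binding as a percentage of the theoretical maximum. That maximum is the captured DNA response multiplied by the ratio of protein mass to DNA mass, using the dimer mass if your protein binds as one. This stops a poorly captured fragment from being mistaken for a non-binder.

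Run the positive and negative controls at both ends of the series to confirm that the protein stayed active, and repeat any borderline fragments.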